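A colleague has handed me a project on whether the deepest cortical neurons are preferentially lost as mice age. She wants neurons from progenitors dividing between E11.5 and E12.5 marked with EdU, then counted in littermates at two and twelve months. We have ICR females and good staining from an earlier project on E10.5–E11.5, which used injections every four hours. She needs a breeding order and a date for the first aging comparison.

I will recommend four 15 mg/kg injections six hours apart, with pilot litters reared before we place the full order. Copying our four-hour timetable is tempting, but what is tolerable a day earlier can lose almost every pup at E11.5–E12.5, leaving nothing to age. Wider spacing should still give about five times the labeling of one pulse, which I will check in newborns. I have no firm survival figure for it, so I will record stillbirths and abandonment, then divide the pups we need by the number weaned per dam to size the order.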